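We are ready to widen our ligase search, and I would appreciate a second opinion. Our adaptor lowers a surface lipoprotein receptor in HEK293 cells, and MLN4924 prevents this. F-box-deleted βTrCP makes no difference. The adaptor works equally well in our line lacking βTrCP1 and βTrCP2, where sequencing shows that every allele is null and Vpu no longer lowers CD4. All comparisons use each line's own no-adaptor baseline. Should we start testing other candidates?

Dropping βTrCP too quickly can miss a real requirement when the only evidence is the F-box-deleted construct, which sometimes fails to rescue dependent targets. Your adaptor, however, retains full activity in a verified double knockout where a known target is rescued. That concern does not apply, so go ahead.

MLN4924 sensitivity points toward a cullin-RING ligase. Test individual cullins, then the substrate receptors of whichever one matters. For each treatment, divide surface receptor without adaptor by surface receptor with it, and pursue candidates whose loss brings that ratio toward one.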